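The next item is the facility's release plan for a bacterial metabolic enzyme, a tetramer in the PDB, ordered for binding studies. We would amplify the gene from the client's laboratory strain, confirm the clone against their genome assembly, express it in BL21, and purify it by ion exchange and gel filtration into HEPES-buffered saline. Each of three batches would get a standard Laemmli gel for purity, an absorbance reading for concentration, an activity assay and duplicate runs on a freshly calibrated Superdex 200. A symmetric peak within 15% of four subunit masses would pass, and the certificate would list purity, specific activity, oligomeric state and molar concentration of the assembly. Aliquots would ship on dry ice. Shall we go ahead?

We have good grounds to expect a tetramer, but the client will build binding stoichiometries on our certificate, so we should be clear about what supports that number. The Laemmli gel takes the assembly apart, absorbance effectively counts subunits, and activity need not require four of them. That leaves the column and the PDB entry.

The column is calibrated with compact globular proteins and separates by hydrodynamic size. An elongated dimer would need a radius only about a fifth larger than that of a compact one to enter our acceptance window, and it could give a perfectly symmetric peak. Fresh calibration, duplicate runs and three batches would all reproduce that error. We would then certify half the true molar concentration of the assembly.

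The structure makes this unlikely, provided it describes our protein in solution. However, our gene comes from the client's laboratory strain, and matching their genome shows only that we copied it faithfully. A substitution at a subunit interface would pass that check while changing the assembly. The deposited tetramer also formed at crystallization concentrations in another buffer. We have no evidence of trouble on either count, but the plan could miss both.

Other worries carry less weight. A BL21 counterpart could copurify, but good overexpression should make it a minor contributor. Substantial aggregation would show on the column, and dry ice is a routine way to ship well-sealed, buffered aliquots. Neither warrants extra work.

We should go ahead, aligning the translated clone with the PDB sequence and running the first batch once by SEC-MALS in the shipping buffer, which gives a mass independent of shape. If that confirms four subunits, the ordinary Superdex runs can release the remaining batches by matching its elution. Otherwise, we certify the measured state and give the concentration in subunits.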